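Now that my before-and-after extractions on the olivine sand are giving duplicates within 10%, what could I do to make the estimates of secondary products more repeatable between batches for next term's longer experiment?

Even a repeatable before-and-after difference can underestimate secondary products, or go negative. Oxalate and acetate dissolve some olivine itself, probably most from freshly crushed surfaces, and leaching can shrink that background even in washed sand. Report both pools and call the difference a net change in extractability. Compare any treatments against replicated controls leached equally long, and report leachate export, less inputs, as minimum release.

For repeatability, the biggest gain will come from storing the samples and extracting all time points together, alongside the starting sand.

1. Riffle one washed, sieved lot into all the portions you'll need, including spares. Don't grind before extraction, as that exposes fresh olivine.
2. Rinse and dry every harvest identically, keeping the fines, which hold much of the product. Freeze-dry or air-dry, since heat ages iron precipitates.
3. Fix the conditions. Keep your present method, or use a typical one of 0.2 M oxalate at pH 3.0, 1 g to 50 mL, for two hours in the dark. Record pH and temperature, and stagger starts so every tube is filtered after the same contact time.
4. Include two blanks and triplicates of both starting sand and a bulk weathered sand in every batch. After several batches, set limits and repeat any run outside them.
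5. Measure Mg and Si alongside Fe. A molar Mg to Si ratio near your olivine's, typically about 1.8, suggests primary dissolution. Examine grain surfaces too. Without independent evidence of precipitates, treat final pools as upper bounds on extractable secondary material.

Before term, run three batches on separate days to find your real scatter, and aim for changes at least three times that standard deviation. If the olivine background dominates, try a shorter extraction, and measure any carbonate independently as inorganic carbon.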